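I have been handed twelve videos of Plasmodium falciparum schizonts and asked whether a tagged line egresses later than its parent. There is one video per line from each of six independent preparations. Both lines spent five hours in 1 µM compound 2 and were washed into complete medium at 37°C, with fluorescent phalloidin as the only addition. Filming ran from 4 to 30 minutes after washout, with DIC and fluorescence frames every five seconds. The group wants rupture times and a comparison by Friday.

Before scoring, I need to know whether anything in the dish could have changed the schedule. Phalloidin makes me think of E64, which people often add to stop porated cells bursting so that they are easy to count. E64 can also delay the steps it permits, roughly doubling the time to vacuole rupture and poration, and it may hide a difference between lines. Labs have had mixed results on that, so anyone using it should check against a matched dish without it.

Here, phalloidin was the only addition. These cells never saw E64, and the compound 2 hold was matched. I can take the times at face value and do the ordinary analysis.

1. I will count from washout, adding four minutes to each video timestamp.
2. With the line names hidden, I will follow every mature schizont and note when its host cell ruptures.
3. I will mark vacuole rupture where DIC contrast suddenly drops and the merozoites become more distinct and mobile.
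4. I will record phalloidin entry wherever I can see it. Poration normally precedes rupture by seconds, so these frames will sometimes miss it. For those cells, host rupture time is the upper bound.
5. Cells already burst in the first frame stay in, recorded as rupturing at or before four minutes. Dropping them would make a fast line look slower.
6. I will report the fraction still intact at 30 minutes, and plot cumulative rupture to see whether both curves have levelled off.
7. For each preparation, I will subtract the parent's median rupture time from the tagged line's. I will report the mean of those six differences with a 95% confidence interval.

If any egress looks abnormal, I will ask for confirmation in schizonts never exposed to a PKG inhibitor. The timing question needs no correction or extra arm, so I can start scoring today.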